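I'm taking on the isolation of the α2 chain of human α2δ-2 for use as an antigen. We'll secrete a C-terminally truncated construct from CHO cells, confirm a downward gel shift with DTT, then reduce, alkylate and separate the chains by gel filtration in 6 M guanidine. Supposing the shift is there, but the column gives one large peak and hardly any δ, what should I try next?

My instinct would be to change the column. But the whole separation presumes that there are two things to separate, and my only evidence would be that a band ran faster. Speed through a gel depends on several properties besides chain length, so a missing fragment may never have been released at all.

The related α2δ-1, truncated and secreted from HEK293 cells, loses about 20 kDa of apparent size on reduction while mostly remaining a single chain. That behaviour is unexplained, so I can only suspect it in α2δ-2 from CHO cells. If it applies, my large peak would be intact precursor, and I'd be immunising with δ still attached.

The next experiment should therefore test cleavage itself, which no shift of any size would have settled. I'll calculate the mass of δ in our construct, then blot the starting protein, reduced and unreduced, with an antibody to that segment. I'll also obtain intact masses with and without reduction, omitting alkylation and comparing the two with each other, since glycans make the sequence mass a poor reference. If δ signal and the predicted mass both leave, I can work on recovery from the column. If both stay with the main species, I need a source of processed protein.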